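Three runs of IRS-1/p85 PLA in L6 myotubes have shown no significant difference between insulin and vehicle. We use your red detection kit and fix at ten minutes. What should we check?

First check that insulin is producing a response over a quiet baseline, since residual serum signalling or poor differentiation can easily flatten it. Starve well-fused myotubes for three to five hours, add fresh 100 nM insulin, and blot parallel wells for phospho-Akt. If the vehicle lane is already strong, wash more thoroughly and check for insulin in your differentiation medium. If neither lane is, replace the insulin and try earlier-passage cells.

If Akt responds, look at timing. IRS-1 recruits p85 within a minute or two, and the complex can be declining by ten minutes while Akt stays phosphorylated. Compare 0, 2, 5 and 10 minutes, stopping with 4% formaldehyde for 15 minutes without lengthy washes first.

Next come the antibodies, and your existing images will help here. Very few dots in both conditions suggest poor binding or a masked epitope, so confirm that each primary recognises the rat protein and works in immunofluorescence with your fixation. Plentiful dots in both suggest background or saturation. Omit each primary in turn, then try two- to fourfold further dilutions until the dots are clearly separate. IRS-1 knockdown is the better specificity test, because omission won't reveal off-target binding. Keep amplification at 100 minutes at 37°C, shortening it if dots merge.

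Counting can also hide a response. Take z-stacks and report dots per myotube area, excluding unfused myoblasts, since counts per nucleus mislead in multinucleated cells. Plot the three runs as paired means, too. A rise in every run can miss significance with only three replicates, and that calls for more runs with the same protocol.

For the next attempt, I'd run the time course with matched lysates and immunoprecipitate IRS-1, blotting for p85. If the co-IP is induced but the PLA stays flat, change an antibody to one against another epitope, or try IRS-1 with anti-phosphotyrosine as an indirect readout. If it persists, send us the raw images, antibody details and kit lot number.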